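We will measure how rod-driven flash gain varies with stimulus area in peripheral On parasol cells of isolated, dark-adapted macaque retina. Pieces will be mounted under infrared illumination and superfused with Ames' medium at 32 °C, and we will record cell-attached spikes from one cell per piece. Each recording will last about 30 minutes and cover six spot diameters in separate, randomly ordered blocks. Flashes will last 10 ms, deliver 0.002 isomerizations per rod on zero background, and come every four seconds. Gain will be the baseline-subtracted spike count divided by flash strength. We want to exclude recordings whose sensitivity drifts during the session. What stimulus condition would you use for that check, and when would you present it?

At one flash every four seconds, thirty minutes gives 450 flashes, totaling less than one isomerization per rod. Isolation removes the pigment epithelium and thus most pigment regeneration, but bleaching at this level is negligible. Four seconds should also allow recovery, so adding checks at your usual strength should not itself alter sensitivity.

The infrared used for mounting can weakly excite rods, but any effect should fade once it is off. Warm, flowing Ames' medium sustains the tissue while also washing substances out and tying its pH to gassing. The pipette can irritate the cell or gradually lose spike amplitude, although it does not dialyze it. These are plausible sources of slow change, and spontaneous firing alone would track them poorly because On parasol cells can be nearly silent in darkness.

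Blocking the diameters ties each size to a particular time. Random ordering protects the population average, but within a cell drift can still resemble an area effect. You therefore need an identical stimulus recurring throughout the session.

That stimulus must be able to reveal change. A brighter flash could compress the spike response and hide a loss, while a tiny spot would give too few spikes. A spot covering a few thousand rods at your usual strength delivers several isomerizations per flash, which should evoke a measurable response with room to move either way. Keeping it within the receptive field center also limits surround involvement.

I would use one fixed, roughly center-sized spot, flashed for 10 ms at 0.002 isomerizations per rod on zero background, every four seconds. Present fifteen flashes before the first block and after every block, costing seven minutes and leaving about 57 trials per diameter. Confirm in pilot cells that halving the strength clearly reduces the response, and fix the exclusion limit beforehand, at a sustained change of about 30 percent. I am fairly confident this will catch consequential drift.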